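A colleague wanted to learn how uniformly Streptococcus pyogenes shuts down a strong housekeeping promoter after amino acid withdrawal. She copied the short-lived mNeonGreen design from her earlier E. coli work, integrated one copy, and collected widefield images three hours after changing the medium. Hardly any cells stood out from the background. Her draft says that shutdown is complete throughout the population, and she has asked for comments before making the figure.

Reporting complete shutdown would mistake cells that may never have been visible for cells that switched off. Check which ssrA degradation tag she copied. The usual E. coli choice, ASV, leaves single-copy mNeonGreen almost invisible in S. pyogenes even during growth. She should first image growing cells beside a promoterless control integrated at the same site.

If the two are hard to distinguish, she should rebuild with the full S. pyogenes tag ending in LDD. She may know that variant as a non-degradable control, but in this species it leaves cells only slightly dimmer than untagged ones and loses roughly half its signal in three hours once translation stops.

She should then image before withdrawal and hourly afterward, expecting silent cells to fade but remain visible. Blocking translation in a parallel sample at withdrawal, with 100 µg/mL spectinomycin if the strain is susceptible, will show what full shutdown looks like. That comparison matters because the expected decay comes from bulk measurements in one strain and may not hold during starvation.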